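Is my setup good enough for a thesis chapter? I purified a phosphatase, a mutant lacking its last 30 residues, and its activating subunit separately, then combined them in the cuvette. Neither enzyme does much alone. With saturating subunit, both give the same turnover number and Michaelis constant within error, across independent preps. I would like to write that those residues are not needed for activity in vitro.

Most people would simply compare the mixed samples, and here that is right. Mixing can mislead when a truncation comes out inactive, because it may have needed its partner as a chaperone during synthesis. You would then co-express that truncation with the partner before calling the region essential. Your mutant is fully active after mixing, so there is no lost activity to explain. Report its kinetic constants relative to full length, with uncertainties, and keep the words "in vitro", since the tail could still matter in cells.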